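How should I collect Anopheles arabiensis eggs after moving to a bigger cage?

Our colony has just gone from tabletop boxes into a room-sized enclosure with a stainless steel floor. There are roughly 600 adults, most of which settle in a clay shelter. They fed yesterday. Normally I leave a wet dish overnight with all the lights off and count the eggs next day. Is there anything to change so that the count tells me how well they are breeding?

Try keeping a faint lamp pointed at the dish all night, with the dish next to that shelter. In big, dark cages, the closely related Anopheles gambiae often drops its eggs on shiny flooring, probably because the metal looks like water and a little dish is hard to locate. If yours do likewise, a healthy colony could appear to be feeding or mating badly.

This advice comes from practical gambiae rearing at a single site, and the explanation is untested, so build in a check for arabiensis.

1. Collect two to three days after feeding. Lay filter paper over a soaked sponge in a Petri dish about 16 cm wide. You do not need standing water.
2. Mark several patches across the floor, measure their area and clean them.
3. Before dusk, set the dish by the shelter, within reach of the door if possible.
4. Aim a cool lamp at it, just bright enough to pick it out, and keep the beam off the steel as far as you can. Dimming the whole room would not distinguish the dish, and a black card may offer little contrast in darkness.
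5. Leave the lamp on until morning while the room follows its usual cycle. Make sure the timer does not switch off its socket.
6. Remove the dish, turn off the lamp and count the dish and patch eggs. Estimate floor eggs as patch eggs × total floor area ÷ patch area.
7. Calculate dish eggs ÷ (dish eggs + floor eggs). Alternate brightness settings, including no lamp, over comparable collections, and adopt the lowest that keeps this fraction high.
8. Check hatching in about 200 eggs after three days. Established gambiae colonies can reach 85–90%, but use your own colony's usual rate for comparison.

If eggs keep landing on the steel, a matte covering is a reasonable fallback.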